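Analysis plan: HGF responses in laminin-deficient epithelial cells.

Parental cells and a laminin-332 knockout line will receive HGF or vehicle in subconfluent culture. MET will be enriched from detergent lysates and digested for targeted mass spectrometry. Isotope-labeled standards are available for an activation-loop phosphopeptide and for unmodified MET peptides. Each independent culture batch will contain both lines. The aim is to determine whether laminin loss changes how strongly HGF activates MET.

**Rationale.** Phosphosite occupancy, however precisely measured, averages over exposed and intracellular MET. Only exposed MET can meet added HGF. A matrix knockout may change the exposed share at constant expression, so occupancy alone could mask or mimic a change in responsiveness. Every batch will therefore include a surface measurement.

**Samples.** Each line will supply an HGF dish, a vehicle dish and an unstimulated labeling dish. The last will be chilled, treated intact with membrane-impermeable biotin, quenched and lysed. An input aliquot will be saved before streptavidin capture. HGF-treated cells will not supply this denominator, because activated MET is internalized.

**Calculation.**

1. R will be phosphopeptide divided by a MET reference peptide, minus the vehicle value.
2. S will be captured MET divided by captured transferrin receptor.
3. T will be MET in the input, per unit of protein.
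4. All three will be divided by the parental values from the same batch.
5. Activation per surface receptor will be R × T/S, which reduces to R/S if T is unchanged. It will be computed for each batch before averaging.

**Quality control.** Capture must disappear without biotin, cytosolic proteins must be absent from the eluate, and surface transferrin receptor must be comparable between lines.

**Reporting.** R, S and the index will appear in one figure. An unchanged R will be described only as unchanged net phosphorylation. If surface fractions match, the adjustment will have no effect.

**Follow-up.** Any difference will be tested by laminin re-expression and by reconstitution in another cell type with and without laminin. Surface coreceptors will also be measured, as will cell scattering, which need not track the index.

**Limits.** The index assumes that phosphorylation scales with the starting surface pool, and it cannot prove direct regulation. Support for it is limited to another receptor in culture, so our own measurements must establish the direction and size of any MET shift.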